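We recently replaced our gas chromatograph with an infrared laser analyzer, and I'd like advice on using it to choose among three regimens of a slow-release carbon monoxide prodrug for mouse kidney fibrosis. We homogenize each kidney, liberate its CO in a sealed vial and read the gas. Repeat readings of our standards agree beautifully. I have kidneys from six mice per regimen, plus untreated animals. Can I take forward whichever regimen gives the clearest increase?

Liberating CO from a whole homogenate also releases the kidney's substantial endogenous pool. Better instrument precision cannot remove its mouse-to-mouse variation, so a regimen could protect the kidney without visibly shifting your reading.

Test each regimen against its matched CO-depleted product in fibrotic mice, scoring collagen area blind and monitoring tolerability. Define a meaningful reduction in advance. Take forward the lowest tolerated dose that achieves it with a 95% confidence interval excluding no effect. Give the analyzer a say only once its readings are shown to predict protection in this model.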